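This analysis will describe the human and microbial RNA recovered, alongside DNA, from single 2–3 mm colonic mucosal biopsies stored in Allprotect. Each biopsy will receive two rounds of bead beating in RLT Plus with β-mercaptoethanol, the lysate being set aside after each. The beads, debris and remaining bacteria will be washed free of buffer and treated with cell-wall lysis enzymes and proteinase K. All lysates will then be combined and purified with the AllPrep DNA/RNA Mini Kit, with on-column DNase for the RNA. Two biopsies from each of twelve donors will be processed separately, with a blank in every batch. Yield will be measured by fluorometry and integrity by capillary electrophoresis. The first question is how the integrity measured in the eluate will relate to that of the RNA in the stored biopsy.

The step I'd look at hardest is the enzyme treatment, because washing away the RLT Plus removes the protection against RNases while the remaining cells are digested. RNA in that fraction could degrade. To pull down the overall trace, though, it would have to be a substantial share of the pool. Two rounds of beating should release nearly all the RNA from such a small, soft biopsy, and that RNA waits safely in guanidinium and β-mercaptoethanol. The residue should contribute little.

Beating can also heat and shear RNA, but with short, cooled runs in denaturing buffer, I'd expect only a modest loss of integrity.

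The eluate should therefore give a reasonable, perhaps slightly low, measure of RNA integrity in the stored biopsy, with clear 18S and 28S peaks if the tissue was well preserved. Because human ribosomal RNA dominates both the biopsy and the eluate, report it as the integrity of total, essentially host, RNA. The bacterial contribution is too small for the score to establish its condition, particularly for cells opened only during the enzyme step.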